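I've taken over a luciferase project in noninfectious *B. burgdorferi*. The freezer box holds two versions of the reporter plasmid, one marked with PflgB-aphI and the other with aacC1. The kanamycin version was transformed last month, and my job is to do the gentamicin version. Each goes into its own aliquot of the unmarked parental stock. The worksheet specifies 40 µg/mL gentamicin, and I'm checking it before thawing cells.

I'll stay with the worksheet's 40 µg/mL. Seeing PflgB-aphI in the box made me check which cells I'm transforming. Had I been building on last month's strain, that cassette could have made it about four times as tolerant of gentamicin, and I'd want 80 µg/mL or more, verified against that strain in advance.

But my aliquot is unmarked, so I expect roughly 20 µg/mL to inhibit it. A cassette in another tube cannot protect it. I'll proceed with the routine selection, a mock electroporation, and PCR confirmation.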